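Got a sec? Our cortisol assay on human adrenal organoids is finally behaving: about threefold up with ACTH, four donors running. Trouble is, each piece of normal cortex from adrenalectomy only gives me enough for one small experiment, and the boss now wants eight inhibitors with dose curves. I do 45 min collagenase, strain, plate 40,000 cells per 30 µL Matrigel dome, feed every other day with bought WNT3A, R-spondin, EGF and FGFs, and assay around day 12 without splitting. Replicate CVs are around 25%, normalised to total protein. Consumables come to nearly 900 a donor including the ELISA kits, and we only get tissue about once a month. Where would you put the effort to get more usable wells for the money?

I'd put it into expanding the cells in suspension, then miniaturising. Adult cortical cells self-assemble and multiply when floating, but in domes tend to adhere and be lost at splitting. Seed part of your next prep without Matrigel, at 30,000 per well in low-adhesion 24-well plates, in your medium with 5 µM Y-27632 and 500 nM A83-01. Assay by passage three, as growth then falls off. The method is not widely tested, so check yield and ACTH response against your domes.

Cortisol is usually plentiful enough to measure from far fewer cells. Try 3,000-cell spheroids in ultra-low-attachment U-bottom plates or, for unsplit cells, 5 µL domes of about 7,000 cells in 96-well plates with 100 µL medium. Those domes keep your density and give nearly six times the wells. Eight inhibitors at six doses in triplicate, plus controls, then needs about 1.1 million cells, or 28 current domes. Pilot it with PBS in the edge wells.

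Next, replace protein normalisation, because Matrigel contributes much of that signal. Collect for 24 hours with ACTH, wash, repeat with ACTH plus inhibitor, and express each well against itself and then vehicle. Finish with an ATP viability assay. If CVs fall to about 15%, use duplicates.

For more cells, redigest whatever stays on the strainer for 15 minutes. For any you aren't expanding, also test assaying at day 5 to 7 and omitting WNT3A and R-spondin, keeping whichever changes preserve the ACTH response.

ELISAs will become your main cost, so run one well per culture well and price up LC-MS/MS. It also avoids cross-reaction from precursors that accumulate with enzyme inhibitors. If tissue still falls short, find the dose ranges in forskolin-stimulated H295R cells and confirm three or four doses per donor.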